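Biofilm researchers tend to assume that equal colony counts mean equal survival. But a staphylococcal clump yields one colony, just as a lone cell does. An enzyme that splits clumps therefore probably raises counts, and can mask extra killing by an antibiotic.

The reverse occurs when a biguanide sanitizer clumps bacterial viruses. Each clump makes one clear spot on a bacterial lawn, so survivors are undercounted and killing is exaggerated. Both assays count packets, whatever the packets hold.

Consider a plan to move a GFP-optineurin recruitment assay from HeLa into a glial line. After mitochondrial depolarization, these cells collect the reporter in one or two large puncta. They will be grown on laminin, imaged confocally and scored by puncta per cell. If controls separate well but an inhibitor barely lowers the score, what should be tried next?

The punctum is another packet, with optineurin in place of bacteria or viruses. It can lose contents without disappearing, making an effective inhibitor look feeble. This happens with parkin, another protein recruited to damaged mitochondria, despite good controls. For optineurin it remains a suspicion.

Before raising the dose, reanalyse the images. Unlike bacterial clumps, puncta need no dispersal to reveal their contents. Measure total punctum area per cell and mean punctum intensity relative to the remaining cytoplasm, and check that submaximal stimulation gives intermediate values. If both fall with inhibitor while cell number and mitochondrial clustering hold steady, the evidence supports partial inhibition that counting missed.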